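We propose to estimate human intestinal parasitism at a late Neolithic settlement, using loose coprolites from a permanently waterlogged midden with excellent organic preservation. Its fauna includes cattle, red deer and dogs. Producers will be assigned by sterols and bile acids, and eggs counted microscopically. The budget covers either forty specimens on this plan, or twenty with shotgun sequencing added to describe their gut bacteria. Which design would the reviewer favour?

Most readers will ask whether eggs have survived, but permanent waterlogging and excellent preservation make that a small concern. Mine is that membership of the human sample rests on one test. Such a test is known to be exclusive only among the cases somebody checked, and anything else that passes is silently counted in. A mouse line used to delete genes in brown fat, for instance, looks specific across the obvious organs, yet also acts in a small brain structure that few people dissect.

Here the overlooked case may be the settlement dog. A coprolite can have a clean human lipid profile and still be rich in dog DNA, possibly because dogs consumed human food or excrement. There are too few observations to say how often, or to prove the lipids wrong. Still, forty specimens could simply give a more precise overestimate of the infections people caught from animals.

I favour the twenty, provided the reads are first used to identify the host, which lipids cannot do conclusively. Sequence all of them, whether or not they contain bone, taking about 0.25 g of interior and aiming for 2–4 million reads. Assign deduplicated reads against a database including dog, human and livestock, verify ancient damage, and compare counts with blanks and sediment. Keep microscopy for the eggs. If dog DNA predominates despite human lipids, state the conflict and omit that specimen from the human estimate as possibly canine.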